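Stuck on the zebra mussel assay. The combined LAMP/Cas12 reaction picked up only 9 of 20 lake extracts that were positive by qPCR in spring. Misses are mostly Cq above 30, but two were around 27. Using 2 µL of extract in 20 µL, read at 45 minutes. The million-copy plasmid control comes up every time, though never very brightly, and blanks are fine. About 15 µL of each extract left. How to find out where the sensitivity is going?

I'd suspect weak Cas12 detection first, since a million copies should be bright. The other candidates are Cas12 cutting scarce template before LAMP gets going, and inhibited or degraded extracts, especially those two at Cq 27.

Start with plasmid to spare the extracts. Run 10 to 10,000 copies plus your usual control in triplicate, as both the combined reaction and LAMP alone with dye, reading for 90 minutes. In a separate area, add 2 µL of each LAMP-only product to fresh Cas12 mix in its own buffer at its preferred temperature.

If LAMP alone misses 100 copies, work on temperature, magnesium and loop primers. If it amplifies but separate detection is dim, try fresh guide, reporter and nuclease, then another guide. If both work separately, they are clashing in one pot. Uniformly dim signals call for less salt, 2 mM more magnesium or less primer and polymerase, which can suppress cleavage, while low-copy dropouts call for two to four times less Cas12 complex. If your Cas12 is only moderately heat-tolerant, also scan downward from its limit in 2 °C steps, judging by low-copy reporter signal over blanks. Detection needs little amplicon, so sparing the nuclease may pay even below LAMP's usual range. Your fallback is keeping Cas12 in the lid and spinning it down after amplification, with lid heating off.

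Then test the two Cq 27 misses and two weaker ones. Use 2 µL to repeat the qPCR, 2 µL spiked with plasmid at ten times your detection limit, and 1 µL for a fivefold dilution. A failed spike or rescue by dilution means inhibition, so try 0.4 mg/mL BSA or a cleanup. A later Cq without inhibition points to storage loss.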